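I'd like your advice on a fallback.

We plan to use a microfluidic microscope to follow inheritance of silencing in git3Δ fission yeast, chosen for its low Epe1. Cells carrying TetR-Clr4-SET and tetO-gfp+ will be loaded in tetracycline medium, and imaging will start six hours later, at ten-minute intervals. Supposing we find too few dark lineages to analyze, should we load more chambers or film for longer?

You would be judging persistence without having seen the starting state, in cells altered upstream of the protein you care about. Such changes can disturb the start itself, and more observations won't separate "lost" from "never present". Your bright lineages could therefore be wrongly scored as early memory failures.

Unlike epe1Δ, git3Δ weakens this reporter's silencing before tetracycline, despite enhancing native boundary spreading. The reason is unknown, and you should check how large the effect is in your device. Image untreated cells beside silenced wild-type, unsilenced and GFP-negative controls. If the distribution is shifted, rescaling to the initial dark fraction won't rescue the comparison. If there is a distinct dark population, consider sorting it before release, checking H3K9 methylation by ChIP, and filming it with and without tetracycline. That approach is untested, and would speak only for that subset.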